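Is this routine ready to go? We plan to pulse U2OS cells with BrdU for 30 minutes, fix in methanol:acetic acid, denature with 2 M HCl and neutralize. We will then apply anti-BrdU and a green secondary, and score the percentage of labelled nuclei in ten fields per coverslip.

**Best answer:** Harsh processing ahead of detection makes me ask which part lasts, since a durable piece can report for something otherwise lost. Collagen IV stays conspicuous in mass spectrometry after collagenase, probably through its resistant ends.

With histones, bound antibody can be that piece. Your fixative largely abolishes later histone staining, while staining finished on methanol-fixed cells can keep its counts without crosslinker. That has a mixed record across labs, and histone users should test it.

But staining early helps only if the target would otherwise be lost. BrdU is covalently built into DNA, which this fixative retains, and the antibody needs denaturation to reach it. Fix, denature, neutralize and stain in the order you planned.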